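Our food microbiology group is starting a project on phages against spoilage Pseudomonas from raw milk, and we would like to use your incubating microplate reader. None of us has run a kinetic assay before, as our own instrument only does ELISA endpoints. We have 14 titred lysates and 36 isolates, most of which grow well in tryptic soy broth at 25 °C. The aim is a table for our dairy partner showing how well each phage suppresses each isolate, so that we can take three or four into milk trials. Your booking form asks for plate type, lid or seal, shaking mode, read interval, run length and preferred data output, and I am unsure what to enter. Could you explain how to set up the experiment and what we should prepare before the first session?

Grow each isolate with and without each phage and compare the curves. On the form, enter sterile, clear, flat-bottomed, untreated 96-well plates, a lid, continuous medium orbital shaking, OD600 every 10 minutes, 24 hours at 25 °C, and raw CSV output.

1. Bring fresh overnight cultures, broth, a plate map and filtered lysates diluted to 10^7 PFU/mL. Dilute the cultures to about 10^6 CFU/mL just before loading.

2. Combine 180 µL of culture with 20 µL of phage, giving roughly one phage per cell. Controls get buffer instead.

3. Fill the outer wells with broth as blanks and evaporation protection. The inner 60 hold four isolates, each with 14 phages and a control.

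4. Book one pilot to check growth, lid fogging and pellicles, then nine runs per replicate. Screen once, then repeat promising phages twice from fresh cultures.

5. Tabulate the percentage reduction in blank-corrected area under the curve against each control, and flag regrowth, which suggests resistance. Use the full 24 hours, because some phages lyse only after the control levels off and would look inactive if you stopped there. List speed separately, for example as the time when the cumulative area first falls 20% below the control's.

Give slow isolates 48 hours, and try a longer run if phage wells are still falling relative to controls at 24 hours. Use dilution spot tests for any isolates that clump badly. If lids fog, set the top heater slightly warmer or use an optically clear, gas-permeable seal.

Pick phages with complementary coverage, and check them at your partner's storage temperature, since activity at 25 °C may not hold in the cold. Milk is opaque, so those trials need plate counts.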